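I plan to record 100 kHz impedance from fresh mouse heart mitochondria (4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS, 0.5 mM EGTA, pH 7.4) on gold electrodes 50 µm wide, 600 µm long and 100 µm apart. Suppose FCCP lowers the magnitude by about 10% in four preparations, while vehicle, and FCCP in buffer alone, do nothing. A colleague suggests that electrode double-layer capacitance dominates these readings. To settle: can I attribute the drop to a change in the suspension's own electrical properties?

The drop needs both mitochondria and FCCP, which points to the suspension. Electrode polarisation could undo that reading if it supplied a sizeable share of the impedance. Each electrode has an area of 3 × 10⁻⁴ cm², so at roughly 10–20 µF/cm² the two interfaces together contribute about 0.5–1 kΩ at 100 kHz. This low-salt medium, at roughly 0.02–0.03 S/m, gives around 100 kΩ across this geometry. The double layer is therefore about 1% of the magnitude, and less in effect because it is largely out of phase with the resistance. Even removing it entirely could not produce a 10% fall. I can attribute the drop to the suspension's own electrical properties.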